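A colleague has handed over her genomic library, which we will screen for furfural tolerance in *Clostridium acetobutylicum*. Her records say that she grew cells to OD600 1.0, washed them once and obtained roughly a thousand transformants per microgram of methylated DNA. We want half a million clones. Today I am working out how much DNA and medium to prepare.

That OD600 of 1.0 stands out, since cells collected so late can be far less competent. At her efficiency, I would need 500 µg of DNA. Instead, I will grow five times her volume, stop at OD600 0.2–0.25, give the cells two cold anaerobic washes in electroporation buffer and concentrate them 200-fold. That could cut the job to a pulse or two. Spare cells can reportedly be frozen in 10% DMSO. Experience elsewhere is uneven, so I will measure transformants per microgram against her method before sizing the DNA preparation.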